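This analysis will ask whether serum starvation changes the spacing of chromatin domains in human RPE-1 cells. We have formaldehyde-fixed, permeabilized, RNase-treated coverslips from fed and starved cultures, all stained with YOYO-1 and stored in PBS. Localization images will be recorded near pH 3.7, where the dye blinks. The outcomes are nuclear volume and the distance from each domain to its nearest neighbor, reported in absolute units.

The pH will be lowered over hours, on the sample itself. Coverslips will be sealed in fresh PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose, and recorded three to five hours later, as gluconic acid brings them near pH 3.7. Exchanging directly into acid can remove roughly 40% of a fixed nucleus's volume within ten minutes, even without salt, shortening our distances and degrading the localizations. Slow acidification distorts much less. Because that percentage rests on limited evidence, we will compare confocal stacks of the same nuclei before and afterward.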